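A quick look at fixed cells suggests that the internalised IL-10 receptor hardly ever reaches compartments bearing the autophagy marker LC3. Yet slowing traffic and degradation with bafilomycin reveals substantial overlap, probably because visits are normally brief. We remind imaging users that any picture reflects how long material stays as well as how often it arrives.

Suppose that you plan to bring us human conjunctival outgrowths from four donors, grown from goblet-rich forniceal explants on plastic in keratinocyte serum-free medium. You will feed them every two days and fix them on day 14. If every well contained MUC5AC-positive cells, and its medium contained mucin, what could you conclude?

Here the compartment is the secretory granule, and its occupant may linger. The error therefore reverses, and you could certify cultures that have stopped production. Slowing exit with a drug won't help, since you need evidence of fresh supply.

You could conclude only that mucin is present. Under these conditions, staining and release can survive the loss of detectable MUC5AC transcript and nearly all full-size protein, possibly through leftover stores. Please save each donor's freshly isolated epithelium, and harvest outgrowths on days 7 and 14. Compare MUC5AC mRNA and protein around 500 kDa and above across all three times. At both harvests, also measure stored and secreted mucin per total cell protein, keeping collection intervals equal.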